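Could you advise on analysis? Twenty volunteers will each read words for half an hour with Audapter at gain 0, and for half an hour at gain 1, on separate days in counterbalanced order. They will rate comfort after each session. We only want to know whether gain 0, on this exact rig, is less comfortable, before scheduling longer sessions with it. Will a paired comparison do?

Order effects are the obvious worry, and counterbalancing handles them. A condition set to zero also invites the thought that something survives, much as a supposedly null fly mutant retains some Draper receptor and understates that receptor's importance. Indeed, gain 0 can leave about half the measured formant deviation, probably through processing errors. That misleads anyone who interprets the setting as removing all deviation.

Your question makes no such interpretation. You are testing the very setting and rig that you will use, so any remainder belongs to the experience being rated. Go ahead with the paired comparison, report the mean comfort difference with its confidence interval, and use that to plan the sessions.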